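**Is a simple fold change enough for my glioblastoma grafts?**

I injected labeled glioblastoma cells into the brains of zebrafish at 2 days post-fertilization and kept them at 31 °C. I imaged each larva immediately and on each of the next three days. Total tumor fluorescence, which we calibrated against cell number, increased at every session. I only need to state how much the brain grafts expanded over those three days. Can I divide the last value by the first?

Yes, that ratio answers your question.

It causes trouble when the endpoints hide a reversal, or when poor growth in yolk is taken to mean that cells cannot grow in fish. Yolk grafts can increase, remain level, or waste away. Mouse B16 melanoma can even build up for three days and then drop suddenly, apparently because the host rejects it. Someone facing those possibilities should try a second site and collect daily images.

You injected the brain, which is the site you care about, and your daily measurements rise throughout. There is no falling phase to separate out and no loss to investigate with dexamethasone.

For each larva, take B as projected tumor area times mean intensity, including any secondary deposits, and calculate B(day 3)/B(day 0). Summarize those ratios with their uncertainty, and show the daily curves. State the site, the temperature, and the age range of 2 to 5 days post-fertilization.

Keep your claim within that window. Curves don't always agree from lab to lab, so measure later days directly if you ever extend the experiment.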